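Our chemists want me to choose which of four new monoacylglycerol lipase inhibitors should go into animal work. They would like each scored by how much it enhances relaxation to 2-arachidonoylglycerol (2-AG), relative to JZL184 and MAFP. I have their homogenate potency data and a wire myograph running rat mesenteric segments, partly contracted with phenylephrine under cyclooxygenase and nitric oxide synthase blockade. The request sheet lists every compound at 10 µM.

Before ranking anything, I need to establish how much of each compound the artery tolerates without losing tone. I will expose contracted segments to compound alone, beside vehicle, for the length of an entire curve, and reduce the concentration until the traces agree.

At 10 µM even my standards are suspect. JZL184 can relax this vessel above 300 nM, and MAFP above 30 nM. I could end up promoting the best direct relaxant, or have too little contraction left to score. Topping up phenylephrine would repair the tension while leaving the ambiguity. Those thresholds rest on little evidence and tell me nothing about the new compounds, so all six need the check.

The rest follows in this order.

1. I will give the standards 40 minutes at 300 nM JZL184 or 30 nM MAFP, provided they pass. Covalent inhibition accumulates, which is why so little can enhance the response. Each candidate gets its own tolerated concentration.
2. I will build cumulative 2-AG curves from 1 nM to 10 µM, taking percentage relaxation as 100 × (contracted tension − current tension)/(contracted tension − baseline tension).
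3. I will score against vehicle using pEC50 if the responses plateau, and curve area otherwise. MAFP should give a pEC50 around 6.5, but it hits other hydrolases, so I want JZL184 to work too.
4. I will check that anandamide responses are not enhanced and that 3 µM capsazepine almost removes the 2-AG response.
5. For anything inactive, I will try longer exposure or verify inhibition before going higher. That means incubating arterial homogenate with 1 µM deuterated 2-AG for 20 minutes and measuring remaining 2-AG plus 1-AG by mass spectrometry. Uninhibited samples should retain little.

My recommendation will state the concentration beside each score, since I cannot assume equal or complete inhibition.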